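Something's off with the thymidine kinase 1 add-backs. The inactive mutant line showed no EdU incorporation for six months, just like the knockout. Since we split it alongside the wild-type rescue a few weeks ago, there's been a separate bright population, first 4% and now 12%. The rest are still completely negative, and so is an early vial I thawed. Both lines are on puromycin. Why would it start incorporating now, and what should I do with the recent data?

Your mutant line has most likely been contaminated with wild-type rescue cells. A separate bright population appearing after they were split together, with the remaining cells and the early vial still negative, fits that very well. Puromycin cannot remove the intruders because both lines are resistant, and the rise from 4% to 12% could reflect a growth advantage or repeated carryover. Reversion of the mutation or restoration of endogenous TK1 is much less likely.

To check, amplify the transgene from genomic DNA with a vector-specific primer and sequence across the mutation, using the early vial and the wild-type rescue as controls. Ideally, sort the bright cells first, since a 12% minority is easy to miss in a Sanger trace. Keep the amplicon short, because fixation and copper click chemistry damage DNA. Allele-specific PCR or deep amplicon sequencing on unstained cells also works. Wild-type sequence would strongly support contamination, and any tag or silent difference between the constructs would distinguish it from reversion. If the bright cells contain only mutant transgene, examine the endogenous locus. STR profiling won't help, as the lines share a parent.

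Either way, restart from the early vial, confirm that it stays negative and freeze a fresh bank. Save a pellet and a vial of the suspect culture, but don't try to clean it up by sorting. From now on, handle the lines separately with their own medium bottles, mutant first. Genotype the wild-type rescue too, in case the transfer went both ways.

Treat all mutant data since the first shared split as compromised, and repeat anything you intend to publish. Bulk measurements are most vulnerable, because a few wild-type cells can masquerade as partial rescue. Flow or imaging experiments that included EdU may be provisionally informative, but gating out bright cells leaves behind wild-type cells that were outside S phase. Your earlier six months of results should stand.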